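A geneticist who mutates a DNA binding site and sees a gene go dark naturally assumes that the site recruited an activator. Sometimes its real job was to hold off a repressor. Mutate the repressor's site too, and the gene lights up again.

Biochemists get a similar surprise when they attach a labelling enzyme to the protein AMFR to mark its partners. Nearly complete AMFR marks almost nothing, whereas small pieces succeed, perhaps because less gets in the way. The mechanisms differ, but in both, taking more away restores function.

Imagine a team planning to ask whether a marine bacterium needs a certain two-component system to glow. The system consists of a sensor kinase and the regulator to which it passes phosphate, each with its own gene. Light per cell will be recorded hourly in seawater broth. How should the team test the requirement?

Any machine with two parts can be left half dismantled, and may then do more damage than if it were gone. Delete either gene and the other protein remains, a potential nuisance like the freed repressor or the surplus stretch of AMFR, possibly sending false signals. Both mutants could be dim although cells lacking both genes shine normally. Nobody knows how common such reversals are.

Putting the missing gene back cannot settle matters, because that also pacifies its partner. The team should cleanly delete both genes together, and measure that strain beside the single mutants and the original. They should declare the system necessary for a normal glow only if the double mutant is dim and brightens when both genes return.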